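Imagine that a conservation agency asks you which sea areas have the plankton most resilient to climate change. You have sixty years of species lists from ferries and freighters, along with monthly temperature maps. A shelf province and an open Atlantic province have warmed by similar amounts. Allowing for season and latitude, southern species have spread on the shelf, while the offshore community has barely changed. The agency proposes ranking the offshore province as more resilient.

Now, to call a community resilient, you have to know that it was exposed. Did the water those ships sampled actually get warmer? Temperature varies across an ocean far more than it rises in sixty years. Let the routes slide east or west toward colder water, and you can lose the whole signal, or reverse it, with latitude and season still in your model.

So take your temperature maps and make two datasets per province. Keep everything in one. In the other, keep the cells and months the ships visited, grouped and weighted like the species data. Give both the same regression, with month effects, centered latitude and year. Then compare the year slopes and their uncertainty.

On the shelf, they may well agree. In the North Atlantic Drift or sub-Arctic, be ready for sampled temperatures that stay level or fall. The evidence covers few regions and the cause isn't settled, which is why you run the comparison yourself. If the offshore samples never warmed, tell the agency that their stability cannot support the ranking.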